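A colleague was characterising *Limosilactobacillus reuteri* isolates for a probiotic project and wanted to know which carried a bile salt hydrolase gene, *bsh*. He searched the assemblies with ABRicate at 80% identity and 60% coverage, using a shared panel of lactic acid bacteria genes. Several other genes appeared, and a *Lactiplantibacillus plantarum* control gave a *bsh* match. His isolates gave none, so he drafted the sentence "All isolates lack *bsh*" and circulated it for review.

Reading an empty search result as absence is routine, but it assumes that the panel's gene resembles your species' version closely enough to pass the cutoff. His control only demonstrates detection in *L. plantarum*, and the other matches only demonstrate detection of other genes.

The same thresholds with VFDB can lose *ail* in every *Yersinia enterocolitica* carrier while retaining other virulence genes and *Y. pseudotuberculosis ail*. Divergence is the probable, though unproven, explanation. Whether *bsh* is affected here needs its own check.

Above all, he should run a documented *bsh*-carrying *L. reuteri* genome without changing any settings. If that fails, the screen cannot support his sentence. He should also look up which species supplied the panel's entry.

Next he should annotate the isolates with Bakta and align candidates to a verified *L. reuteri* hydrolase, because related enzymes can receive similar names. Any revised cutoff must separate known carriers from non-carriers, since simply relaxing it invites false matches. Meanwhile, the draft should say that no hits were returned and carriage is undetermined.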